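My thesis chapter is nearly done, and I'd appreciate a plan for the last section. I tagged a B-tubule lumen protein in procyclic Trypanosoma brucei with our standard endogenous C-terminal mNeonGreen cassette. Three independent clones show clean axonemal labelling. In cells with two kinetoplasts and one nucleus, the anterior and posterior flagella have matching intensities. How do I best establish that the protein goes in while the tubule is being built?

Tag the other end with mNeonGreen, keeping the native 3′ UTR, before you make that claim. Your three clones share one design and would share its errors. That design swaps out a UTR that may govern expression, and places a tag where it could disrupt contacts that postpone loading. A protein normally reserved for mature flagella might then fill both and still look perfectly localised. This behaviour is known only for two components of the bridges called ponticuli, and its cause remains unproven.

Image both constructs at the stage you already use. Subtract background, normalise each flagellum's signal to its length, and graph posterior divided by anterior against posterior flagellum length. Do not interpret cells that are very faint overall.

Two sets of ratios around one would support your claim. Low ratios with just the N-terminal tag would suggest late loading, which you should confirm in wild-type cells by antibody or, if the structure is recognisable, electron microscopy.

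If you must submit first, write: "The C-terminal fusion enters growing axonemes. Tagging can shift incorporation, so the native protein may arrive later."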